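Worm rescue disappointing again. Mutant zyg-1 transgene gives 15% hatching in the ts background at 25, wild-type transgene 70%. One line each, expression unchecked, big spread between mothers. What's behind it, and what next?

My first suspect is unequal germline expression. The mutant may really be partly defective, but one line each can't separate that from a line effect. Embryos depend on maternal ZYG-1, and the big spread between mothers suggests variable silencing or mosaicism, especially if these are arrays.

1. For silencing or copy number differences, compare at least three independent lines per construct. Ideally use single-copy MosSCI insertions at the same site, with identical promoter and 3' UTR. Recode part of the transgene so you can distinguish it from the endogenous gene.
2. Temperature and timing could also explain the spread, since small differences matter with ts alleles. Raise everything at 15°C, shift L4s together to 25°C for about 24 hours, then single 10 to 15 mothers per line for a fixed laying window. Count eggs and larvae a day after removing them, and keep a thermometer beside the plates.
3. The mutant protein may be unstable or functionally impaired. ZYG-1 is scarce and hard to blot, so check transgene RNA by RT-qPCR and centrosomal protein by staining, if you have a tag. Normal RNA with little signal suggests a stability or recruitment problem, while normal localisation with poor rescue suggests a functional defect.
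4. If your mutation weakens binding to a partner, leftover ts protein may outcompete it, lowering rescue even at equal expression. This varies between proteins and may not hold for ZYG-1. If well-expressed lines still rescue poorly, retest both transgenes at 25°C with endogenous ZYG-1 removed, using a balanced deletion or RNAi that spares the recoded copy. Recovery specific to the mutant points to competition.

The quickest next step is to repeat the controlled shift with your existing lines, adding N2 and the ts strain without a transgene, and collect adults for RNA. That baseline tells you whether 15% is any rescue at all. Plot hatching per mother, because a split between good and near-zero broods suggests silencing or mosaicism, whereas uniformly low values fit a weak allele, consistently low expression or competition. Look at some embryos too, since monopolar spindles at the two-cell stage confirm failed centriole duplication.

If expression stays erratic, make the mutation at the endogenous locus by CRISPR and keep it balanced. I'd start that now if your lines are arrays, as it may be quicker than rebuilding them.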